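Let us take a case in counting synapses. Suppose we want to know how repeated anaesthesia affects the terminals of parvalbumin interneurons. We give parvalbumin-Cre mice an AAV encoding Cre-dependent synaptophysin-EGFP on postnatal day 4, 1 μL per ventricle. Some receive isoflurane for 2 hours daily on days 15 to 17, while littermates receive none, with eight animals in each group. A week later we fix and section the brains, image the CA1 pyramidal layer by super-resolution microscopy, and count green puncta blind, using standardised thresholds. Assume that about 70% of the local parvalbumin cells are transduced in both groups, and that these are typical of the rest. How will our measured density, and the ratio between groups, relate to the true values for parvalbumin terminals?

Following the label from virus to punctum, the first place you could lose it is recombination. Parvalbumin-driven Cre comes on mostly in the second postnatal week or later, well after your injection. However, AAV genomes persist in neurons, and recombination is permanent, so a later fall in parvalbumin expression would not switch the reporter off. Any failure to recombine in time is covered by your assumption of 70% in both groups, provided that means visibly expressing cells.

The protein then travels down the axon and accumulates on synaptic vesicles. Some stays in somata or transport packets, which could add false puncta, but these are generally distinguishable from boutons by size and brightness. In the usual fusion, EGFP faces the cytoplasm, so vesicle acidity does not hide it.

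At the counting stage, dim boutons could fall below threshold and close neighbours could merge. To distort the ratio, these errors would have to differ appreciably between groups. Parvalbumin boutons are fairly large and rich in vesicles, super-resolution separates them well, and a week has passed since anaesthesia, so I would expect little difference. Comparing punctum intensity distributions would reveal any shift towards the threshold.

Your measured density should therefore be roughly 70% of the true parvalbumin terminal density, perhaps slightly less through missed boutons. That factor cancels between groups, so the ratio should approximate the true one. For example, true densities of 100 and 80 would read as about 70 and 56, both giving a ratio of 0.8.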